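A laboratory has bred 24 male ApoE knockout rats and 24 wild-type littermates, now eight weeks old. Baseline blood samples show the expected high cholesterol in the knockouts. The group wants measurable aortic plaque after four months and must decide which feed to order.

The usual choice is a Paigen diet with 21% fat, 1.25% cholesterol and 0.5% cholic acid, but it can kill all the knockouts inside two weeks. The likely reason follows from a balance:

Change in circulating lipid = input − clearance.

Wild-type rats clear enough to live on this feed for months. Without ApoE, clearance is poor, and heavy input probably produces acute overload. Death comes abruptly, apparently through lung edema. Since plaque takes months to grow, the knockouts' survival must set the input.

The starting point is therefore chow, which yields mild root lesions by six months of age. If that is insufficient, try a 15% fat Paigen or cholate-free Western formula in a few knockouts for four weeks or more. Observe breathing and activity at least twice daily, and assay lipids at baseline, near day five and weekly. Stop for a continuing steep rise, euthanize for labored breathing, and reject the feed if necropsy shows edema or emboli.

The balance supplies no safe threshold, and laboratories report mixed outcomes, so verify survival in your colony.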